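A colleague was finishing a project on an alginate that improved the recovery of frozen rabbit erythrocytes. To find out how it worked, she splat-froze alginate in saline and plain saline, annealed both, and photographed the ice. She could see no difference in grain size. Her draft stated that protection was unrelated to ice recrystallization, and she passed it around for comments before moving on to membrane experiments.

Her conclusion goes beyond her data, because neither sample contained erythrocytes. An additive can be inactive alone yet restrain ice growth when cells are present. For now, she should write that alginate alone showed no detectable inhibition and that activity with cells remains untested.

She should repeat her two groups alongside washed cells with and without alginate, using the protective dose and matched cell densities, including the density she freezes. Each group needs at least three independent replicates. After 20 minutes at −8 °C, she should average the sizes of the ten largest grains per field to get G.

If G(alginate + cells)/G(cells) falls clearly below both one and G(alginate)/G(saline), inhibition depends on cells. Dividing by the cells-only value accounts for simple obstruction. A positive result, checked in a sucrose sandwich assay, would mean that inhibition may contribute to protection.

The effect has little evidence behind it and may not extend to alginate. If the combination is also inactive at her working density, her argument becomes much stronger.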